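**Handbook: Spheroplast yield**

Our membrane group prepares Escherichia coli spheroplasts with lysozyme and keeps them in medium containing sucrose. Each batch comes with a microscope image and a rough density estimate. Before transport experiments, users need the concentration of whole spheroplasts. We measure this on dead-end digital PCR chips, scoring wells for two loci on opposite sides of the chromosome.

1. Partly fill the wells with spheroplasts in their supporting medium, at about 0.1 per well. Premixing with PCR reagents, however briefly, may burst them and scatter their DNA.
2. Add concentrated PCR mix to reach 1x. Any rupture now leaves both loci together.
3. Seal with oil at once to isolate the wells, then cycle.
4. Calculate spheroplasts per well as ln[double-negative fraction/(A-negative fraction × B-negative fraction)], which discounts chance pairings.
5. Compare with chamber counts and a premixed aliquot, because the benefit is unproven for spheroplasts. Check for washout and sucrose inhibition too.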